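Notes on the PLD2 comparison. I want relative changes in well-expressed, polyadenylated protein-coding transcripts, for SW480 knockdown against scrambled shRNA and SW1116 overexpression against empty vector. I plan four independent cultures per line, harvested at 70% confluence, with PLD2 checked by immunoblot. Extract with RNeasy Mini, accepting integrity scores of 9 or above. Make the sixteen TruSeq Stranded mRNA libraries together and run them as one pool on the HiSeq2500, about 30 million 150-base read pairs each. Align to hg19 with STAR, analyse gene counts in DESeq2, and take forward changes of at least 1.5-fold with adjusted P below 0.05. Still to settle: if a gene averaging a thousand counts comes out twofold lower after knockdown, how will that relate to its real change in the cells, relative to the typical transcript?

It should correspond to a real fall of about twofold relative to the typical transcript, within the confidence interval DESeq2's standard error gives. Poly(A) selection, PCR and alignment do recover some transcripts better than others, but I am comparing each gene with itself in the same line, so those efficiencies cancel in the ratio. To fake a halving, they would have to differ systematically between knockdown and scrambled samples, and uniformly intact RNA, one library batch and one pool leave little room for that. At a thousand counts, sampling noise is roughly 3% per library, and four cultures let me estimate biological variation. I will read the transcript as roughly halved.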